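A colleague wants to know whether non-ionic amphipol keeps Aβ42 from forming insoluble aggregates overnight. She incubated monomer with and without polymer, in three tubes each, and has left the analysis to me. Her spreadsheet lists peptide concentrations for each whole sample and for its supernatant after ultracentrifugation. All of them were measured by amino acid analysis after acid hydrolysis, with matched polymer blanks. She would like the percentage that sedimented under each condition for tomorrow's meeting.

Amphipol added to monomer makes me pause, because that combination can mislead in a thioflavin T assay. The peptide may form many fibrils and still give little fluorescence, perhaps because attached polymer keeps the dye out. Had she sent me dim fluorescence readings, I would ask for negative-stain images before saying anything about inhibition.

Her numbers come from amino acid analysis, though. They count peptide directly, and no step relies on a dye finding a site on a fibril. That source of error is absent, so I can do the calculation she asked for.

For each tube, I will correct both concentrations for the blank and take the sedimented fraction as 1 − (supernatant concentration / total concentration). I will multiply by 100, plot all three values for each condition, and give the difference between the means with its uncertainty. The axis will read "sedimented peptide," since that is what she measured. If the polymer tubes have a clearly smaller fraction, she can say that more peptide stayed in solution.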